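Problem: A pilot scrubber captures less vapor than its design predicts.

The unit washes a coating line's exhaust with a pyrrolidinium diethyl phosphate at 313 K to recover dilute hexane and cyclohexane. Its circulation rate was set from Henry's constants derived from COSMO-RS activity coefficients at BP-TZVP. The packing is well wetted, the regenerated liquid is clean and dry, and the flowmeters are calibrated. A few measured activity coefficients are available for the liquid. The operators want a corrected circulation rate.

Explanation: At low pressure, H ≈ γ∞ × Psat, and the minimum liquid flow scales with H. BP-TZVP tends to understate hydrocarbon γ∞ considerably in diethyl phosphates, so the design calls for too little liquid. Upgrading to BP-TZVPD-FINE risks the opposite error, about tenfold for alkanes and fivefold for cycloalkanes. That level is better reserved for alcohols, ketones and ethers.

Action: Correct the equilibrium inputs before resizing the pump.

1. Use measured coefficients wherever possible. For missing hydrocarbons, start from BP-SVP-AM1, the cheapest level and usually the closest.
2. Test that choice, because findings elsewhere are mixed. Predict your measured solutes at all three levels with matching ion and solute files, halving separate-ion results if the software has not.
3. For each family, select the level that minimizes the root mean square of ln(predicted/measured), and record the mean.
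4. Recompute H and the circulation rate. BP-SVP-AM1 also runs low, so check that the unit still works with predicted γ∞ doubled, or raised further if your comparison shows a larger bias.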